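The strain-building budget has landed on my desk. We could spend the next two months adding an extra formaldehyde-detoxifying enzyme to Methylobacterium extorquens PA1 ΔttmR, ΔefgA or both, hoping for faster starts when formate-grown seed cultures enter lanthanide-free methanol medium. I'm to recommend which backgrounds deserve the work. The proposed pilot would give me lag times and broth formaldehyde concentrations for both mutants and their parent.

The case for this enzyme assumes that the cells contain too much formaldehyde, and broth can't tell me that. Both mutants will lag with severalfold more outside than the parent, so the pilot would have me fund both. Yet ΔttmR stays viable with an ordinary internal pool. I could spend two months relieving a buildup it doesn't have. ΔefgA does double its internal peak, and toxicity is the likely reason it loses viability.

I'll add pellets and colony counts for all three strains across the lag, which also gives me baselines for judging any construct. Cultures will start at an OD600 of 0.2. Each 5 mL pellet gets bead-beaten in a measured volume and assayed with Purpald. Lysate concentration × resuspension volume ÷ total cell volume gives the number I need, once I've allowed for trapped broth and checked a spike.

Cell death accounts for only some of ΔefgA's apparent lag, so I won't promise a complete cure. I'll pencil in ΔefgA alone and judge its construct by internal formaldehyde and survival as well as starting time.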